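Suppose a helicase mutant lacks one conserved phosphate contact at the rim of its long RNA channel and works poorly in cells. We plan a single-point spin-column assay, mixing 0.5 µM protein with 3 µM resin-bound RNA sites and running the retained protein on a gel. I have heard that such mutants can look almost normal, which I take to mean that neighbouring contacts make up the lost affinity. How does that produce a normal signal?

The effect is real. Despite its strong cellular phenotype, R843C can leave recovery of the isolated UPF1 helicase domain nearly unchanged at micromolar concentrations, although laboratories disagree on the outcome. Compensation is the favoured interpretation, but a strong band cannot prove it, as mass action shows.

Let P be total protein, R total RNA sites and C the complex. At equilibrium, the dissociation constant is

Kd = (P − C)(R − C)/C.

Writing S = P + R + Kd gives C² − SC + PR = 0. The physically possible root yields

C/P = [S − sqrt(S² − 4PR)] / (2P).

At your concentrations, a Kd of 20 nM gives 99% bound before washing, and 200 nM gives 93%. Preserved affinity and a tenfold loss thus predict almost the same signal.

For a different helicase on a spin column, near-normal retention is only a starting guess. Test it by running mutant and wild type together, including resin without RNA, and dividing retained protein by input. Only retention at background qualifies the mutant as a non-binder. If both are retained well, record that binding persists under these conditions, and obtain Kd from a gel-shift titration before describing the mutant's affinity.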